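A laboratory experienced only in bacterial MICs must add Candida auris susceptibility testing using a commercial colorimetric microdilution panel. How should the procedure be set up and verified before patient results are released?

Follow the manufacturer's yeast procedure and verify it against reference MICs. If C. auris is outside the labelled claims, you need a fuller validation.

1. Confirm identity by MALDI-TOF. Work in a safety cabinet with a disinfectant effective against C. auris, as quaternary ammonium products are unreliable.
2. Prepare a 0.5 McFarland suspension from a 24 hour Sabouraud culture. For YeastOne, add 20 µL to 11 mL broth and dispense 100 µL per well. Check purity and count (1,500 to 8,000 CFU/mL).
3. Seal and incubate at 35 °C in air for 24 hours. Once the growth control is pink, read the first purple or blue well. Train staff to read colour, since azole trailing can leave turbidity. The exception is an entirely pink YeastOne caspofungin row, which inhibited cells can produce. Read that at 50% less growth than the control, an off label endpoint needing validation.
4. Run C. parapsilosis ATCC 22019 and C. krusei ATCC 6258 each testing day.
5. Test at least 30 characterised isolates, including the CDC AR Bank C. auris panel, echinocandin resistant FKS1 mutants and wild types with entirely pink caspofungin rows. Require at least 90% essential agreement (within two dilutions) and categorical agreement, and investigate every missed resistance.
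6. Test five isolates in triplicate across days and operators, aiming for 95% reproducibility.
7. Report against CDC tentative resistance breakpoints, currently fluconazole ≥32, amphotericin B ≥2, caspofungin ≥2, and micafungin and anidulafungin ≥4 µg/mL. Never judge resistance from caspofungin alone. These breakpoints miss some mutants, so provisionally flag YeastOne micafungin or anidulafungin MICs above 0.25 µg/mL for FKS1 sequencing.

Before release, document competency, director approval and a referral route for echinocandin or amphotericin B resistance, the latter being often overcalled.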